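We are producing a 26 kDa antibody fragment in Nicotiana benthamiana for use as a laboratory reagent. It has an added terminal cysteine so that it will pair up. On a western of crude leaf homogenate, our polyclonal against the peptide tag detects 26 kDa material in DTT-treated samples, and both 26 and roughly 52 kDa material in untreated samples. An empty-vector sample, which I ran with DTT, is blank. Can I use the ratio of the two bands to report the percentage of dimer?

You cannot use it yet, because the control you need is empty-vector extract without DTT. Your predicted dimer coincides with the large subunit of Rubisco, the most plentiful protein in the homogenate, at about 50–55 kDa. Nonspecific antibody signal on that protein can rise when samples are left unreduced. It can thus look exactly like a dimer that DTT splits, while a reduced negative control stays blank.

Work through the following steps.

1. Harvest expressing and empty-vector leaves together. If you want to know how much dimer exists in the living leaf, use acid extraction and alkylation to trap the thiols.
2. Divide each extract in two and reduce one portion. Load all four samples at equal total protein, keeping the DTT lanes apart from the others.
3. After transfer, image a total protein stain, then probe and superimpose the images. Assume for the moment that any signal tracing the position and shape of the Rubisco band is background.
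4. Examine the unreduced empty-vector lane, which serves as your knockout. Any 52 kDa signal there is off-target. If that lane is blank and the expressing lane has the band at the same exposure, you have good evidence that it contains your fragment.
5. Check that the 26 kDa band strengthens on reduction. A heavy upper band that disappears without adding to the monomer suggests background, though transfer and detection may differ between forms.
6. If the control shows signal, real dimer could still lie underneath. Remove Rubisco by depletion or by purifying the fragment, and repeat the comparison before quantifying anything.

This behavior has been described for very few antibodies, and neither its strength nor its cause is settled, so step 4 is how you learn whether it affects yours. Until then, describe the upper band as unassigned and possibly Rubisco, and use the reduced lanes to estimate total expression.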